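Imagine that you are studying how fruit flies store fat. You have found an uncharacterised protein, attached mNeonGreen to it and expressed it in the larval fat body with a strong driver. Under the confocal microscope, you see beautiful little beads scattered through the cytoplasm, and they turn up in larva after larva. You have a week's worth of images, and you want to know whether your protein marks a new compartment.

Remember that you put two proteins into that cell, and either could be making the beads. We call mNeonGreen a monomer because of its behaviour in vitro. Yet in nematode neuronal cell bodies it forms largely immobile foci with no partner attached, conspicuously when overexpressed and more faintly from one gene copy. So a weaker driver, or a tag at the opposite end, could hand you the same artefact again. Does this happen in fly fat? The worm evidence is limited and cannot tell us, but two experiments can.

First, express the tag by itself. Use the same driver, level, tissue and larval age, take unsaturated pictures, and compare the size and frequency of any beads.

Second, change the fluorophore. Choose monomeric EYFP, which remains diffuse in worm neurons even when abundant, and verify that it does so in your tissue. Make sure it has A206K, because ordinary EYFP forms some foci. Please don't reach for mCherry, which also clumps. Compare your two fusions at similar expression, ideally at single copy or the native locus, so that only the tag differs.

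Then ask whether the molecules move. Bleach beads and diffuse regions in about ten animals per condition. Start at full power for 200 ms, watch for 45 seconds, and adjust until your diffuse control plainly bleaches and recovers. Correct for background and imaging losses, and divide final minus postbleach intensity by prebleach minus postbleach intensity. Poor recovery suggests a solid aggregate, although some real structures are just as static.

Add a lysosomal marker as well, because tags can pile up there. Acid quenches EYFP, so beads you can see with it are probably elsewhere.

When can you believe them? They must survive the swap at near-native expression, be missing from the tag-only control and agree with a marker or antibody. Before that, call them possible tag aggregates. And if everything looks smooth, you still haven't excluded aggregates that don't fluoresce.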